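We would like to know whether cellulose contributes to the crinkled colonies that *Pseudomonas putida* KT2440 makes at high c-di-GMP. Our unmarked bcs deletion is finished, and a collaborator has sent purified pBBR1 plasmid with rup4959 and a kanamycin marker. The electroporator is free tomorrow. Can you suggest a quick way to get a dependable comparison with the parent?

Transform that DNA into *E. coli*, then cross it into both strains by triparental mating with a pRK600 helper. Direct electroporation reportedly rearranges rup4959 pBBR1 plasmids, which could make cellulose seem essential simply because the cyclase was lost. Conjugation did not, although the evidence is one laboratory's observation.

Select with 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin. Streak 50 or more exconjugants per strain and read them after 48 hours at 30°C. Should the mutant look smooth, verify its plasmid by restriction digestion, cure it, mate again and read another 50. Finish by complementing the deletion.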